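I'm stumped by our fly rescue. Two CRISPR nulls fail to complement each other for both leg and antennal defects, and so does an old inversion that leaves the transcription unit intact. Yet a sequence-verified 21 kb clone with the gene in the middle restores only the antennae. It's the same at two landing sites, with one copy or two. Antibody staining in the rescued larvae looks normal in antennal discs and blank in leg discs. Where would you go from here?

I'd look for a leg enhancer outside your 21 kb. Start a rescue at the same landing site with a larger P[acman] BAC extending well out on both sides, and meanwhile map the inversion breakpoints with whole-genome sequencing. The nearer break probably separates the gene from its enhancers, telling you which side to search first, though legs could also need DNA on the other. Since the inversion also affects antennae, it may fall within the cloned region, with the leg element further out.

If the BAC rescues, trim each end. To guide that, look for leg disc peaks in published ATAC or FAIRE data, allowing 50 to 100 kb, and test 2 to 3 kb candidates as reporters against your antibody. Then add the best to your clone and repeat the rescue, though one element may not be enough.

If the BAC fails or nothing stands out, cross flanking deletions to a null and look for defects confined to legs.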